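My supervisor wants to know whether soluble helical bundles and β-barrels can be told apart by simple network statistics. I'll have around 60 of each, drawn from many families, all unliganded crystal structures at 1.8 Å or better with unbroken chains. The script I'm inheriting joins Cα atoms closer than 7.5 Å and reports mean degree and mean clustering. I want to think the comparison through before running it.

If I run the script unchanged, I should expect overlapping clouds. That would reflect the cutoff: all-α and all-β proteins overlap at 7.0–8.5 Å, yet the same averages pull them apart near 5.5 Å. I can't just go as short as possible, either. By 5.0 Å clustering is almost zero, and the classes trade places and no longer separate clearly.

So distance has to become a variable. I'll build networks at 5.0, 5.25, 5.5, 5.75, 6.0, 7.0 and 8.5 Å, keeping links between chain neighbours. Each protein gives k = 2E/N, for E links and N residues, and C, the residue average of 2t/[d(d−1)], with d the degree and t the links among neighbours. Sixty per class is enough for a logistic regression on k and C, which I'll score on families withheld from fitting.

Should only one setting work, I'll try a network of chemically interacting residues for its broader range. Should none work, I'll inspect coordinates and labels before changing measures. Otherwise my supervisor gets the comparison at the best cutoff, together with the range where accuracy holds.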